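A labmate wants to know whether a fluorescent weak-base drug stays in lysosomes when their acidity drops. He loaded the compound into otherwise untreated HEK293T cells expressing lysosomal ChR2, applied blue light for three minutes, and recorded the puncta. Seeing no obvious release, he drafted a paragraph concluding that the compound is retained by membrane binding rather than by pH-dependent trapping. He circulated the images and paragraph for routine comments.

Repeat the release experiment with lysosomal NpHR3.0 and 594 nm stimulation before drawing any conclusion about binding. The argument requires a rise in pH, which ChR2 is unlikely to have supplied. With V-ATPase active, this proton-conducting channel makes HEK293T lysosomes more acidic, and it alkalinises them only under pump blockade. A weak base held purely by pH trapping would therefore also have stayed put.

First validate the new manipulation in sister dishes coexpressing mCherry-tagged NpHR3.0 and lysosomal pHluorin. Include the compound, since weak bases can themselves shift pH, and check for spectral overlap. Image with dim 488 nm light and calculate background-subtracted fluorescence over its prestimulation value. Look for brightening over one to three minutes, using the lowest effective power at which tag-only controls remain flat. This check matters because the published evidence is narrow.

Then measure drug retention with the same illumination and controls. Release would be consistent with trapping, although other ions and voltage also change. Continued retention is informative only if calibration shows a substantial pH rise that lasts long enough for the drug to escape.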